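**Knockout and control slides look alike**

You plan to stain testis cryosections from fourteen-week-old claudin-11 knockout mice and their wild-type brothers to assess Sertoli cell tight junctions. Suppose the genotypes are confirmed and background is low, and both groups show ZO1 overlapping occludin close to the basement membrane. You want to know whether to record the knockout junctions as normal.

This appearance is expected in adult mice without claudin-11 and does not indicate normal junctions. Their ZO1 is fragmented in whole-mounted tubules, and their barrier lets through molecules as large as antibodies. Edge-on sectioning probably conceals the breaks, although preparing whole mounts could instead fragment junctions that are already weak.

Change the view before repeating the stain. In a few animals of each genotype, keep one testis for sections and tease the other into tubules. Digest briefly with collagenase, fix, permeabilize, block and label for ZO1. Examine projected confocal stacks of the near wall, blind to genotype. Wild-type cells should have complete outlines. If they don't, correct the preparation first.

On remaining sections, co-stain ZO1 with JAM1 and with claudin-3. In this knockout, overlap with JAM1 drops and the usual partial overlap with claudin-3 vanishes.

To document leakage, inject sulfo-NHS-LC-biotin between the tubules of separate fresh testes and look for biotin beyond the junctions in sections. Record the original result as "basal colocalization retained," and base your verdict on the whole mounts and tracer.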